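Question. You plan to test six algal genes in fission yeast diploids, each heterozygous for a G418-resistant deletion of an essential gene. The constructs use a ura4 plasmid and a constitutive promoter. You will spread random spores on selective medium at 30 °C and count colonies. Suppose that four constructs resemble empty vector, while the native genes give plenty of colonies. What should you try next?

Model answer. These verdicts come from counts on a mixed population, in which no individual's fate is followed. Wherever some unwanted cells survive a selection, a few slow but real survivors may add too little to be noticed. A vigorous positive control shows only that vigorous growth is detectable.

Here the slow survivors would be deletion spores living on an imperfect algal substitute, so the error would be to discard working genes. In budding yeast, Magic Marker plating can miss roughly a third of real complementation, including partial rescue and even rescue by the native gene. Background colonies probably contribute, but the evidence is thin and labs disagree. For fission yeast this is a suspicion, which scoring spores individually should settle.

Before rebuilding any construct, dissect tetrads for all four, with both controls, on nonselective medium. Allow about a week for growth. Empty vector should leave at most two survivors per tetrad. Count a small colony or a third survivor as rescued if it resists G418, grows without uracil and fails on 5-FOA, and call complementation when such spores recur.

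Plasmids may pass poorly through meiosis, so start with twenty tetrads and continue until about fifteen wild-type spores carry the plasmid, implying that a similar number of deletion spores received it. Declare failure only if none is rescued while the native gene works.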